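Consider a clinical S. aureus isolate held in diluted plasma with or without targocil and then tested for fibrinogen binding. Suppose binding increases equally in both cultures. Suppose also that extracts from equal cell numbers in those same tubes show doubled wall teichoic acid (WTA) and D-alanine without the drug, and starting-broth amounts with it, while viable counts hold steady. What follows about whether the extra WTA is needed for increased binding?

Final WTA equals the starting amount plus the net gain during incubation. An inhibitor tests that gain only if it removes it. This requirement fails for USA300 after 16 hours in human serum with 128 µg/ml targocil, where WTA stays elevated.

Here, however, the gain has been measured in the assayed cultures. Taking broth as 1, the fraction remaining is (inhibitor − broth)/(plasma − broth) = (1 − 1)/(2 − 1) = 0, with viability intact. Binding increases without any gain in polymer. Keep targocil and conclude that the increase does not require the extra WTA.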